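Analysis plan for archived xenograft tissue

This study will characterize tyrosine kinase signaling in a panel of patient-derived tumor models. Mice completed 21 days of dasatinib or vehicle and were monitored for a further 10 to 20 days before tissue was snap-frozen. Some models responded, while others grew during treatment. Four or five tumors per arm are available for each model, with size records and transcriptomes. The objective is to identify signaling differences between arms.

**Hypothesis.** We expect reduced phosphorylation of Src family kinases, their substrates and other dasatinib targets. Plasma kinetics would suggest full recovery, but suppression can outlast prolonged dosing by one to three weeks. All models will be included regardless of growth or transcriptional response, because neither reliably reveals this effect.

**Measurement.** Isobarically tagged peptides will undergo phosphotyrosine immunoprecipitation and metal affinity enrichment. Channels will be scaled to their supernatant medians to preserve any global reduction.

**Primary analysis.** Site values will be log2(treated intensity / same-model vehicle mean). Cross-model tests will use Benjamini–Hochberg adjustment, with direction verified per model. Decreased phosphoproteins will undergo kinase enrichment. Prespecified readouts include Src family kinases, tensin, annexin, delta-catenin, DDR1 and ephrin receptors. Tumor size, protein levels and immune content will be examined as alternative explanations.

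**Interpretation.** Suppression will not be taken as proof of growth dependence or continuing direct inhibition. Because prior evidence is narrow and lacks a washout time course, magnitude and duration will be estimated from these samples before further animals are dosed.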